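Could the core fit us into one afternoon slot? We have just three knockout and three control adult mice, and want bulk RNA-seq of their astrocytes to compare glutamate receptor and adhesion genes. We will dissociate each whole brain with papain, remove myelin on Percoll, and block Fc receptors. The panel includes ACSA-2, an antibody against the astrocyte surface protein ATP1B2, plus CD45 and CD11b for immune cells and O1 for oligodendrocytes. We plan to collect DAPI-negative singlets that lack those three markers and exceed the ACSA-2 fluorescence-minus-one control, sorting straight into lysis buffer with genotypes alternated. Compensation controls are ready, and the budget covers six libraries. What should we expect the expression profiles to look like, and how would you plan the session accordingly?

Six sorts should be feasible in an afternoon if the suspensions arrive ready, but the session depends on what your gate will collect. Immune cells and mature oligodendrocytes are covered by the exclusion markers, and alternating genotypes spreads out waiting time. Papain could damage the epitope, but ACSA-2 is routinely used after papain digestion, so I would not change that.

The weaker assumption is that anything above the fluorescence-minus-one control is an astrocyte. That control locates background, and cannot distinguish astrocytes from other cells that really carry ATP1B2. The marker works well in cortical preparations, where astrocytes stain strongly and few adult neurons survive dissociation. Whole brain adds the cerebellum. From what I know of this protein, cerebellar granule neurons also express it. They are enormously numerous and small enough to survive reasonably well, and they lack all three of your exclusion markers. Even dim staining would let them through.

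I would therefore expect the current plan to yield astrocyte profiles with a potentially substantial granule neuron component, showing transcripts such as Gabra6 and Slc17a7. I think contamination is likely, although its size is uncertain. It would hit your question directly, because these neurons express glutamate receptors and adhesion genes abundantly. A small difference in their recovery could resemble a knockout effect, and six bulk libraries would give you little ability to separate the two. Sorting into lysis buffer also prevents checking the collected cells afterward.

Could a tighter gate solve it alone? It would help, but the dim and bright populations may overlap, and granule cells are plentiful enough for their upper tail to matter. Removing their source is more dependable, at the cost of losing Bergmann glia and other cerebellar astrocytes.

Book the slot, but remove the cerebellum at the same landmark from all six brains before dissociation. Then collect the distinct ACSA-2-bright population, using the same gate for both genotypes and leaving out the dim shoulder. You should obtain strongly astrocyte-enriched profiles, and your conclusions will apply to astrocytes outside the cerebellum.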